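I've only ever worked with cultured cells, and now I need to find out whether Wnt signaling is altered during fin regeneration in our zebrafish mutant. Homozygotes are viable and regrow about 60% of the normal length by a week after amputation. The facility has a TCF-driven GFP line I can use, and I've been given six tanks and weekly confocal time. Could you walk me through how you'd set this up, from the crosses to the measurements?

I'd compare reporter activity in mutant and wild-type siblings early in regeneration, then confirm it with endogenous targets. Cross homozygotes to the reporter line, then cross GFP-positive heterozygotes to nontransgenic heterozygotes, so every GFP fish carries one copy. Check that about half the embryos are green, as expected for one insertion, and raise some GFP-negative siblings too. Allow six months, and genotype by fin clip at least a month before experiments.

Use 10 to 12 fish per genotype, matched for size and sex and spread across tanks. Anesthetize in buffered tricaine (about 160 mg/L), remove half the caudal fin, and recover at 28°C. Get animal protocol approval and practice on spare reporter fish while yours grow.

In the first round, compare regrowth by brightfield in both genotypes with and without GFP, since a reporter that is harmless in wild types could still worsen a partial defect. If the mutant's deficit differs with the reporter, rely on GFP-negative fish.

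Image each fish at 1, 2, 3, 5 and 7 days, housing them individually to track identity. Take z-stacks with fixed settings, and measure background-subtracted GFP intensity, domain size and regenerate length in the second and third rays from each edge. Average these per fish, since the fish is your replicate. A smaller blastema can mimic reduced signaling, so also compare at matched lengths.

GFP lingers after signaling stops, so run qPCR for axin2 and lef1 on separate regenerates at 2 to 3 days. You can do this now with existing reporter-free adults, using four pools of three fins per genotype.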